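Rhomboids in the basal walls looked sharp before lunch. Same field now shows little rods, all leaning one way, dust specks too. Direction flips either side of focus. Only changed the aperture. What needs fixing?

The astigmatism needs correcting. Changing the aperture altered the beam shape, which is stretching everything into rods, dust included. A 90 degree flip either side of focus is the classic sign, so your rhomboids should still be there.

1. Check that the aperture is seated in its detent, if manual, and find a small round dust speck beside your field at about 10,000x to 20,000x.
2. Turn on the focus wobbler and adjust the aperture alignment until the speck pulses in place without swinging sideways. Turn the wobbler off.
3. Set focus midway between the two stretched images, where the speck is blurred but has no preferred direction.
4. Adjust stigmator X for the sharpest image, then Y, and refocus. Repeat two or three times, finishing above your imaging magnification.
5. Rock through focus. The speck should now blur evenly on both sides.

If the stigmators run out of range or the correction keeps drifting, the new aperture is probably dirty and charging. Go back to this morning's aperture, centre it and stigmate again. If that restores the image, report the other for cleaning or replacement.

Retake anything captured since the change, because those false rods could easily be scored as a real crystal type.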